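A probiotic E. coli that blood serum kills after growth in rich broth can multiply in serum after growth in minimal medium. Testing only broth cultures therefore overstates its safety, for reasons still unknown.

Mice that watch others learn to fear a tone normally learn that fear more readily themselves. Housing them alone from the previous day unaccountably weakens their learning. In both cases, life before the test shapes the score.

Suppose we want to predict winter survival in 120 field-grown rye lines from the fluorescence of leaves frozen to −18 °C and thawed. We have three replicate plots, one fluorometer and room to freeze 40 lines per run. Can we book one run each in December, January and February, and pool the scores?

| Case | Earlier conditions | Test |
|---|---|---|
| Bacteria | Medium | Serum |
| Mice | Housing | Fear learning |
| Rye | Frost experienced | Freezer |

Pooling would confound line with weather, so an early batch could be misranked. Matching dates alone may not suffice, because the history must also be informative.

In wheat and triticale, undamaged leaves predict survival better after weeks of natural frost than when freshly hardened. Suspect the same in rye. Book all runs close together in late winter, before growth, with shared reference lines. Within each run, reaction-centre density, trapping and electron transport per cross-section should correlate negatively with dissipation. Resample later if they don't, and validate a subset by whole-plant regrowth.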